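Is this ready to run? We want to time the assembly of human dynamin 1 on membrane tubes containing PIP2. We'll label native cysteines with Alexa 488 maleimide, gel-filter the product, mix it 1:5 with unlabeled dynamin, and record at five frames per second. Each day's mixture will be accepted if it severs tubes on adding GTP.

Best answer: People will ask about free dye, but your gel filtration deals with that. The weak point is an acceptance test that the invisible ingredient can pass unassisted. Whenever a tracer is diluted into competent material, normal overall function says little about the tracer. Your unlabeled dynamin could sever tubes while the conjugate arrives late or hardly at all, making assembly look slower or sparser than it is.

For dynamin 1, this is only a suspicion. In its relative Drp1, however, the same dye can remove essentially all cardiolipin-stimulated GTPase activity at about one dye per monomer. Even there, labs report mixed results, which is why a Drp1 probe should be tested alone before imaging.

Do likewise. Measure GTP hydrolysis by the unmixed conjugate and by wild type, each with and without PIP2 liposomes. Reject a probe whose stimulation ratio is near one, and compare absolute rates too. Then give the conjugate ten minutes alone on tubes, wash, and confirm binding. If it fails, try BODIPY-FL iodoacetamide, checking for aggregation, or an mEGFP fusion. A C-terminal fusion mixed 1:1 with unlabeled protein can work for Drp1, but choose yours by those two assays.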